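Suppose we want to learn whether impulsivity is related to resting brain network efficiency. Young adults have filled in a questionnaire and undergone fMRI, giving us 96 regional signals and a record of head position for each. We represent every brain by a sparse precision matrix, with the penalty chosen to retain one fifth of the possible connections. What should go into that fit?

Write each signal as xᵢ = aᵢ + bᵢg + eᵢ, where the global average g carries widespread movement artifact. Least squares gives bᵢ = cov(xᵢ,g)/var(g), so eᵢ = xᵢ − mean(xᵢ) − bᵢ[g − mean(g)].

Unpenalized conditioning on g amounts to this subtraction. Graphical lasso instead shrinks g's edges, possibly explaining why including g as a node leaves motion associations untouched while prior subtraction reduces them.

Therefore, fit the residuals eᵢ. Otherwise, expect motion sensitivity at approximately 5–25% density, subsiding only beyond that. Evidence remains slim, so compare efficiency–displacement correlations with and without subtraction.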